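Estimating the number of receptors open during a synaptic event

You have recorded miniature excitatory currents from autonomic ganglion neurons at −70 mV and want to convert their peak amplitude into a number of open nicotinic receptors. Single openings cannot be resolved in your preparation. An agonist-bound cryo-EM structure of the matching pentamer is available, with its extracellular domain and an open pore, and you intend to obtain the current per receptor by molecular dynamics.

Most people would first fix the backbone at the published coordinates, simulate a current, and divide the synaptic peak by it. However, that also fixes the side passages through which extracellular ions may reach the pore. If these are constricted, inward current can come out severalfold too low, making the receptor count severalfold too high. Outward current may still look reasonable.

Obtain the unitary current from a relaxed receptor instead.

1. Equilibrate for 5 ns under 5 kcal/mol/Å² backbone restraints, for 20 ns while withdrawing them, and for 25 ns without them.
2. Simulate about four copies for 1 µs each, with a free backbone and zero voltage. This is the essential step, because the passages may need many hundreds of nanoseconds to widen. Secure the agonist with distance restraints around 0.25 kcal/mol/Å².
3. Wait for plateaus in per-domain RMSD, pore hydration, and pore, apical and lateral radii. Before computing currents, choose at least two subsequent snapshots with hydrated pores and typical passages. Reject collapsed pores.
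4. Anchor each backbone to its snapshot at 5 kcal/mol/Å². Treat the published structure likewise for comparison.
5. Impose 0, ±100 and ±250 mV, with the field equal to voltage over box height. Use a minimum of three 150 ns replicates each, adding time when crossings are few.
6. Convert net charge per unit time to current and fit the two directions independently. Check both slopes and their ratio against any recordings of this subtype.
7. Use the inward conductance g to calculate i = g(V − Vrev), where Vrev is the reversal potential. The number open is N = Ipeak/i.

Give N as a range across snapshots. The correction is partial and has not been established across receptor types, so treat the count as approximate and check it by fluctuation analysis of your synaptic currents if possible.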